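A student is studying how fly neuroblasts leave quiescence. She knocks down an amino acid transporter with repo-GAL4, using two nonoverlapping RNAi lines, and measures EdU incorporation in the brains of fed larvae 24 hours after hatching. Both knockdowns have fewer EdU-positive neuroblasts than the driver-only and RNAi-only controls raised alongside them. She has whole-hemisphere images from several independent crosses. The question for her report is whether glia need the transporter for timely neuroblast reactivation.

**Question 1. Must she count the glial subtypes her driver labels before interpreting the result?**

No. Such counts matter when a phenotype is assigned to one subtype on the strength of a driver's reputation. For instance, the "subperineurial" driver moody-GAL4 also reaches almost half of neuropil glia in the brain at this age, so its phenotypes could come from either population or both. She, however, used repo-GAL4, the standard driver for glia in general, and is asking about glia in general. Her answer would be the same whichever subtype was responsible, so she can proceed with the ordinary comparison.

**Question 2. How should she analyze the images?**

She should code the files so that she scores them without knowing the genotype. In each hemisphere, she counts the neuroblasts and divides the number that are EdU-positive by the total, applying the same scoring rules throughout. Where both hemispheres of a larva were imaged, she averages them so that each animal contributes one value.

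Next, she plots the values by genotype and checks that the effect holds across independent crosses. She compares each knockdown with the driver-only control and its own RNAi-only control, allowing for variation between crosses and for multiple comparisons. Finally, she reports the differences with confidence intervals and the number of larvae. The parental controls test for effects of either transgene alone, while agreement between nonoverlapping RNAi lines makes an off-target effect unlikely.

**Question 3. What can she conclude if both knockdowns remain clearly below their controls?**

She can write, "The transporter is required in glia for timely neuroblast reactivation in the brains of fed larvae." She should state that she scored them 24 hours after hatching. This conclusion matches the cells she targeted and answers her question, so the report needs no additional reporter cross.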